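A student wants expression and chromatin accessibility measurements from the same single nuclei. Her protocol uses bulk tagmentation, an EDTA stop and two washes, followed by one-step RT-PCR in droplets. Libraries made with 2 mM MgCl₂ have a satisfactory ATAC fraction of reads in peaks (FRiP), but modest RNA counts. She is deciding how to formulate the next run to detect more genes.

Use 4 mM MgCl₂, 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked adapter-complementary oligonucleotide, all final concentrations and premixed before encapsulation.

**1. Why not simply increase magnesium?**
RNA improves but FRiP falls, apparently because Tn5 and loose adapters outlast the stop and washes.

**2. What should the additives do?**
The decoy diverts reactivated Tn5 from released genomic DNA. The blocker prevents adapters from priming and cannot itself be extended.

**3. How would she recognize success?**
With one preparation at matched depth, FRiP should approach the 2 mM control while RNA counts match 4 mM alone.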